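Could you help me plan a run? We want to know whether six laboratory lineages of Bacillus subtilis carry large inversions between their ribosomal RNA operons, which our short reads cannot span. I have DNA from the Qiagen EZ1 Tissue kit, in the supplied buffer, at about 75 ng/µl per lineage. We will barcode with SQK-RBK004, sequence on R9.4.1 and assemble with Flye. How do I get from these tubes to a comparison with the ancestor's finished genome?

Rapid barcoding exposes the transposase to your elution buffer, and EZ1 eluate reportedly inhibits the preparation once it exceeds 2 µl. Sodium azide is the suspected cause. The kit's usual 400 ng would take 5.3 µl of your extract, which could cost you the reads needed to bridge those operons.

1. Combine 2 µl of each extract with 5.5 µl of nuclease-free water. You will have about 150 ng, and chromosomes can close from around 125 ng.
2. Barcode without cleanup, even if A260/230 is low, since this buffer depresses that ratio.
3. Give spare barcodes to larger volumes and a bead-cleaned aliquot of one extract. There is little evidence behind the limit, and this lets you check it.
4. Collect at least 50× per lineage. Expect difficulty below about 30×, or with a read N50 under roughly 3 kb.
5. Run Flye, and try another assembler on any chromosome left open.
6. Align each chromosome to the ancestor. Accept an inversion only when reads span both junctions into unique sequence, because a contig ending at an operon leaves orientation unresolved.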